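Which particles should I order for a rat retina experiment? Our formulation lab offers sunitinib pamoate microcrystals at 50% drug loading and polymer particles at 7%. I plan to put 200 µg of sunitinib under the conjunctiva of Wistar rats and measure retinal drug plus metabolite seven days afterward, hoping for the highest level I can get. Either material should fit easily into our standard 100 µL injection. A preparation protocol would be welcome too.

Order the 50% crystals, because they let you inject just 5 µL. If you make them up to your standard 100 µL, expect day-7 retinal levels about 20 times lower from the very same dose. The wider contact with the sclera does not pay off.

1. Work out the fit. Volume equals dose divided by the product of loading and solids concentration. At 80 mg/mL, which is 80 µg/µL, you get 200 ÷ (0.50 × 80) = 5 µL. The 7% particles would need about 36 µL.

2. Prepare the vehicle. Saline containing 0.04% polysorbate 80 and 0.5% methylcellulose does the job.

3. Suspend the crystals at the last moment, for example 4 mg in a final 50 µL. Do not mix the night before, as polysorbate can dissolve them or make their sizes irregular in under a day.

4. Try the suspension through a 27-gauge needle on a microliter syringe. If it jams or the doses vary, dilute by the minimum that cures the trouble and adjust the volume to preserve the dose.

5. Inject all 200 µg in one 5 µL deposit. A posterior site works for retina, and an anterior one works if you later study cornea, though neither has been shown to outperform other positions.

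6. Collect the retinas on day 7 and add together the drug and active metabolite levels.

Your Wistars are albino, so you are within the conditions where this advantage is known. That does not make 5 µL a proven optimum, or establish better efficacy or tolerability.

If you ever switch to the polymer particles, test the smallest practical volume against your usual one in several rats each, with equal drug and excipient masses. Verify the doses leaving the needle, assay swabs of any leakage, and measure the retinas at day 7. Substantial drug on the swabs calls for less volume or better sealing. Adopt a clear winner, or keep the convenient volume if levels agree closely with little scatter.

For the experiment you describe, use fresh crystals in 5 µL.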